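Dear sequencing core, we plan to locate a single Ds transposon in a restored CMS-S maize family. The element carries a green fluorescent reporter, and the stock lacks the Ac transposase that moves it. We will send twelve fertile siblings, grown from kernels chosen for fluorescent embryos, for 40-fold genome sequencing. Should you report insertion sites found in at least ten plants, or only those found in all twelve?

Thanks for the details. Most people would worry about missing a heterozygous junction, but 40-fold coverage makes that unlikely.

Your design resembles one in which demanding unanimity is risky. That risk arises when a sample can qualify for inclusion without carrying the thing sought. In CMS-S restorer cloning, plants qualify by being fertile, and pollen selection picks up new restorer mutations, so a fertile relative can lack the causal insertion and wrongly eliminate it.

Your plants qualify by fluorescence, which comes from the element itself. A new restorer could make a plant fertile, but it could not make an embryo produce the reporter. Without Ac, the element also stays at the same address in every sibling.

We will therefore use the ordinary filter, reporting the site present in all twelve and supplying both flanking sequences for primer design. You need no allowance for absences and no extra crosses.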